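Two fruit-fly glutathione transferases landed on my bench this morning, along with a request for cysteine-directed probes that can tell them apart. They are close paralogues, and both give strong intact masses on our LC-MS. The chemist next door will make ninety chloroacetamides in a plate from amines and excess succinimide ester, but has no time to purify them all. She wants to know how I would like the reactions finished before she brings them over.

The standard answer is to put hydroxylamine in every well so that spare ester cannot acylate my enzymes. The trouble is that some proteins stop giving a usable spectrum after incubation with it. One paralogue could be fine and the other vanish, and I would have no untreated library left.

I'll ask for the plate unquenched, plus a mock reaction without amine. Each enzyme will first go through the entire assay with that mock, a quenched portion of it, plain hydroxylamine and plain DMSO. The cause of the loss isn't settled, so comparing absolute counts and adducts is how I'll decide.

An enzyme that copes can have aliquots quenched at the last moment. One that fades gets the untreated products, assuming the untreated mock barely modifies it. If that mock produces heavy +76 Da additions, we need less ester or purification after all.

I'll keep reagent-only wells throughout and throw out compounds that attach twice or more. Differences between a quenched and an unquenched screen won't prove paralogue preference. That needs purified hits tested under matching conditions.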